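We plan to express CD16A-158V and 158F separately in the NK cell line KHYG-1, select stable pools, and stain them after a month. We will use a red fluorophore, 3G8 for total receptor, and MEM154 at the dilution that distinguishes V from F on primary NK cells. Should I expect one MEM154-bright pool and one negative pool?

**Best answer:** Your prediction assumes that a detection recipe keeps its sensitivity when the subject changes. Often the new subject needs more to produce a signal, and then looks wholly negative. The yeast membrane-linking complex CORVET does this on vesicles made for its relative HOPS: it appears inactive because it needs several times more of one signalling lipid.

Your recipe was set on primary cells, so the engineered pools could be in CORVET's position. Both might look dim, tempting you to decide that the V pool received the F construct.

That pattern is known in NK-92, where V transfectants can be plainly 3G8-positive but weak with MEM154, probably because they carry much less receptor than primary NK cells. There, faint staining doesn't show F, even if the antibody types donors correctly. I can only suspect the same of KHYG-1, and bright pools might separate well.

Confirm each pool by sequencing cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. Then stain the verified pools together, matching culture conditions and approximate 3G8 signal. If MEM154 works in your host, they should separate reproducibly. If they overlap, treat its weak staining as uninformative and keep the labels that sequencing gave you.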